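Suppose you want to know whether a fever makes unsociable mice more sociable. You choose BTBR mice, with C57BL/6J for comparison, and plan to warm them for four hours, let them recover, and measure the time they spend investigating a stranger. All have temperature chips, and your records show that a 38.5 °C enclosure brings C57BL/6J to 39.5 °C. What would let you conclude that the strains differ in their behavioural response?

You would first have to show that their bodies were equally hot. A mouse recovering from overheating may ignore a stranger simply because it feels ill.

And identical air does not guarantee identical bodies. Strains can need settings about five degrees apart. Take C58/J, which rests cooler than C57BL/6J. Air at 33.5 °C is enough to hold it at 39.5 °C, while your usual enclosure would drive it over 40 °C. Does BTBR behave that way? The evidence covers too few strains to say, so you find out from below.

Put two or three chipped animals in at around 33.5 °C. Read them every five minutes, wait for a plateau, and add half a degree to a degree if it falls short. Once they are steady, keep reading at least every twenty minutes. Ease off near 40 °C, and have a veterinary agreement to remove and cool at 40.5 °C or any distress. You want every trace within half a degree of target for the full period.

Now run each strain at its own setting, cool gradually, and wait for baseline temperature and the end of the grooming burst. Then you can compare sociability.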